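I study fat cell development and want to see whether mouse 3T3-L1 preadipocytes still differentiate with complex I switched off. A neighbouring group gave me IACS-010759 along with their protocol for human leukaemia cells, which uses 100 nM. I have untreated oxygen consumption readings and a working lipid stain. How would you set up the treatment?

Find the dose in your preadipocytes first, because one that works in human cells may leave yours respiring. Titrate to at least 5 µM, going higher if needed, and measure oxygen consumption after oligomycin and optimized FCCP. Subtract the rate left after rotenone and antimycin A, then pick the lowest concentration that leaves essentially none of the vehicle's uncoupled respiration. Do not reject it for being micromolar. Test it for 72 hours on matched complex I knockouts supplied with pyruvate and uridine. If their growth is untouched, proceed to differentiation.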